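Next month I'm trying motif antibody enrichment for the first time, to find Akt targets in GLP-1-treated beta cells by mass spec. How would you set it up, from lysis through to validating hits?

I'd enrich digested peptides, which identifies the sites directly. Pilot it first in INS-1 or MIN6 cells.

1. Compare vehicle, GLP-1 (10 nM, about 10 minutes) and GLP-1 plus MK-2206, with four replicates and matched glucose. The inhibitor matters because GLP-1 activates PKA, whose sites Akt motif antibodies can recognise even without the −5 arginine. Confirm Akt activation by blot.
2. Lyse in fresh 8 M urea with phosphatase inhibitors, aiming for 10 mg protein per sample.
3. Reduce, alkylate, digest and desalt. Follow the kit's protease recommendation, since trypsin cuts within the motif.
4. Enrich with Akt motif beads for two hours at 4°C, wash, elute in 0.15% TFA and run LC-MS/MS. Save input for protein normalisation. If material is scarce, use Fe-IMAC instead.
5. Validate induced, inhibitor-sensitive sites by IP and blotting with alanine mutants, using rapamycin to exclude S6K and recombinant Akt to test directness. If several basic sites respond, a single mutant may keep its motif band, so combine mutations or use a site-specific antibody before rejecting the hit.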